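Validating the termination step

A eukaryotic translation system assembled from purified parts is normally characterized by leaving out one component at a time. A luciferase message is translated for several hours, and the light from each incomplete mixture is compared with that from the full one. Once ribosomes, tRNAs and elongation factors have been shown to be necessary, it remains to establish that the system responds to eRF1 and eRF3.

The customary test expects a severalfold loss of light, but activity may barely fall. Given hours, ribosomes apparently misread the unattended stop codon and make a longer enzyme that may still work. Dependence should therefore be judged by product size.

Tag the reporter at its N terminus and predict extensions to the next in-frame stop and the transcript end, at 0.11 kDa per codon. Assay and immunoblot each reaction, with an elongation factor omission as the baseline. Search the whole lane for larger products that appear without release factors. Those resisting RNase A suggest extended polypeptides. Those it removes indicate peptidyl-tRNA, best examined on a neutral-pH gel beside a known stalling construct. Confirm the shift with a second protein.

Residual light does not prove contamination. Test that separately by blotting cell-derived components for both factors, with standards reaching one fiftieth of the working dose.

The supporting evidence is narrow and laboratories disagree. Brief incubations or higher fidelity may produce a much larger drop, so compare light and size under your own conditions.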